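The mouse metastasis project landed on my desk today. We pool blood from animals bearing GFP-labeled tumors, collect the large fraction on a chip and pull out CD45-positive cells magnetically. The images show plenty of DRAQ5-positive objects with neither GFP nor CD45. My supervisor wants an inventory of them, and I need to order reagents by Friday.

I should order fluorescent concanavalin A and score lectin-positive, lineage-negative objects as bare nuclei. They could easily outnumber erythroblasts, since the chip retains them and the beads have no surface antigen to grab. Antibodies alone would leave them blank, whereas the lectin binds their envelope. I'll pair it with CD45, CD41 and TER-119, my mouse substitute for glycophorin A staining, and set the cutoff using isolated nuclei and intact cells. The human equivalent can explain over 90% of background, on thin evidence, so I'll check coverage here and verify missing cytoplasm in brightfield.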